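Dear student,

Activity tagging is meant to mark the mouse neurons that respond to pain. But the control saline injection involves handling and a needle, which excite the same brain region. Open the labelling window too early, and control counts rise, shrinking the contrast.

Splicing researchers meet something similar when their "neutral" stretch of RNA contains an overlooked motif that suppresses a splice site. Measured against it, real suppressors look idle. Each control has quietly done what the treatment was supposed to do, which brings me to your project.

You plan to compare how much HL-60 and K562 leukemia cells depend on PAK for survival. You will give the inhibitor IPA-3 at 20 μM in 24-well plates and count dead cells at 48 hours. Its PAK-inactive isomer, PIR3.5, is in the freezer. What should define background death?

A molecule that spares the target can still kill, and a lethal baseline conceals the drug's effect. PIR3.5 is your needle, and it is far more toxic to HL-60 than IPA-3 is. You could wrongly call that line PAK-independent. Unlike the needle response, this has no known cure by timing.

Validate the isomer separately in each line, testing both compounds at 5, 10 and 20 μM against vehicle. Wherever it kills substantially, don't subtract it or infer how IPA-3 works. Use an unrelated PAK inhibitor and knockdown instead. Finally, fix cell density and compare IPA-3's cellular fluorescence at one hour, because a seemingly resistant line may just accumulate less.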